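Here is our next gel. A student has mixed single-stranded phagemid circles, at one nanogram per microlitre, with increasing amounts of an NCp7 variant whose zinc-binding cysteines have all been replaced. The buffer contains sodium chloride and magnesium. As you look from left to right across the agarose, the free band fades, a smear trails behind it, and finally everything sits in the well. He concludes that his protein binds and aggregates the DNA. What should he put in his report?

He should report binding with aggregation, just as he proposes. With wild-type NCp7 near saturation, we would also look for a band ahead of the control, because dilute circles in magnesium compact and speed up before they clump. But remember which protein he used. Without those cysteines it cannot bind zinc, and NCp7 that cannot bind zinc aggregates DNA without accelerating it. So you can read this gel in the familiar way. Measure the loss of free DNA and the gain in smear and well signal, and plot both against protein concentration.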